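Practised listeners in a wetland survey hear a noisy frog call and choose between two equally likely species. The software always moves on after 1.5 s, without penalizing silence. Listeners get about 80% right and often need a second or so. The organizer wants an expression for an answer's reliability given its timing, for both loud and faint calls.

Predict accuracy declining gradually to about 50% at 1.5 s for either loudness.

Suppose evidence starts at zero and accumulates with drift v and noise variance σ² until reaching ±B(t). The odds of a correct answer at time t are exp(2vB(t)/σ²). With constant B, averaging over variable drifts leaves late accuracy above chance. But even a penalty-free limit can make listeners shrink B. As B nears zero, the odds approach one whatever v is, and nearly every trial finishes.

Evidence is mixed and comes from visual motion, so check your listeners' omissions and late accuracy.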